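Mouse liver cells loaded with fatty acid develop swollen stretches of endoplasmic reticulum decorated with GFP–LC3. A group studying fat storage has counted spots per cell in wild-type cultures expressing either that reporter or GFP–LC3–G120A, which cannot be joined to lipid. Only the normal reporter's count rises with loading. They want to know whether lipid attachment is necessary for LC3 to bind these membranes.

Begin with what produces a count. For reporter r in cell line c, the treated count is background plus whatever treatment induces, so:

I(r, c) = treated puncta per cell − vehicle puncta per cell.

Induction depends both on whether the reporter can bind and on what else is available to bind. G120A removes lipidation from the reporter alone. Thus I(G120A, wild type) can approach zero either because binding requires lipid or because the cell's own lipidated LC3 is preferred. Replication and matched expression cannot separate explanations that predict the same count.

The predictions diverge when no LC3 can be lipidated. A true requirement then excludes both reporters, whereas a mere preference allows both to bind. The procedure follows from that difference.

1. Obtain Atg5-knockout cells and their parent. Verify by immunoblot that chloroquine produces no LC3-II in the knockout.
2. Introduce each reporter separately into each line.
3. Apply vehicle, fatty acid or two hours of starvation, giving twelve groups. Starvation should raise only the normal reporter's count in the parent.
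4. Compute I using each combination's own background, since knockouts accumulate p62, which can gather unlipidated LC3 into aggregates.
5. Read the knockouts first. Induction of both reporters makes lipidation dispensable. Induction of neither, with only the normal reporter responding in the parent, supports necessity if the swollen membranes still form. Induction of just the normal reporter in knockouts calls for investigating residual or ATG5-independent lipidation.
6. Locate the spots with a reticulum marker. Remove soluble protein with saponin and blot the remainder for endogenous LC3 against a membrane protein. Treatment-dependent LC3-I retention without LC3-II in knockouts supports lipidation-independent binding, and retention in the parent too argues against a knockout artifact.

Competition is an untested model, and evidence for masking is narrow. These liver cells may prove to need lipidation after all.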